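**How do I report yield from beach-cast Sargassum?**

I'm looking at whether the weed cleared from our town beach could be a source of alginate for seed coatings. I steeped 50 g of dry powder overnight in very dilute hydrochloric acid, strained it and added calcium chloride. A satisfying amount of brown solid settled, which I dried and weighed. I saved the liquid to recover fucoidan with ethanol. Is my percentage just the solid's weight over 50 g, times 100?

**Accepted answer**

Calcium chloride precipitates more than alginate. After such a gentle steep, alginate may be a minor ingredient of your solid, with its mannuronic acid outweighed by fucose from fucoidan. Your calculation could overshoot severalfold, possibly by an order of magnitude. That estimate rests on limited evidence from kelp, so Sargassum needs its own check.

Go ahead with the ethanol step, but leave that product unnamed, because it can contain alginate the calcium missed. Wash, dry and weigh both solids. Ask a carbohydrate lab for ash and for acid hydrolysis with anion-exchange chromatography, covering fucose, glucose, mannuronic acid and guluronic acid. Have them hydrolyse a known alginate too, to correct for losses.

For each solid, your percentage is 100 × grams of solid × U × 0.907 ÷ 50, where U is the corrected mass fraction of the two uronic acids combined. Let the sugar results decide the labels.

If you can't get the analysis, write "CaCl₂-precipitated solids, alginate content undetermined". Avoid even "crude alginate", and don't compare the figure with purified alginate yields.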